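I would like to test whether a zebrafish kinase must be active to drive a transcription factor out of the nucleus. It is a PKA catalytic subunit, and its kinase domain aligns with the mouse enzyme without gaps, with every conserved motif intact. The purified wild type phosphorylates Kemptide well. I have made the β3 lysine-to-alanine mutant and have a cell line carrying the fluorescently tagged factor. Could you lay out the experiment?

Go ahead with the lysine mutant as your inactive control. Substantial residual activity is a concern when a kinase has unusual catalytic motifs or large inserts in its core, as some DYRKs do. Yours matches a conventional kinase throughout, so near-background activity is the reasonable expectation and there is no need to build a series of alternatives.

1. Sequence both constructs, and use the same tag, promoter and vector for each.

2. Include the mutant in your next routine Kemptide assay. Use equal amounts of the two proteins, a mock purification and a reaction time within the linear range. Report 100 × (mutant − mock) / (wild type − mock), which should be close to zero.

3. Transfect the reporter line with wild type, mutant or empty vector in parallel. Keep serum and handling identical, because the cells have their own PKA.

4. Check protein levels by blotting for the tag. Adjust the amount of kinase plasmid if they differ, keeping total DNA constant with empty vector.

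5. Fix all samples at the same time, stain the tag and the nuclei, and image with identical, unsaturated settings. Check viability in parallel wells, since dying cells can redistribute nuclear proteins.

6. Subtract background and calculate the reporter's nuclear-to-cytoplasmic intensity ratio for each cell. Compare wild-type and mutant cells with similar tag signals, with sample identities hidden.

7. Repeat with at least three independent transfections, treating each transfection as one replicate.

If wild type lowers the ratio and the equally expressed mutant does not, conclude that the relocation requires kinase activity. If both lower it, look into binding effects, such as competition for the regulatory subunits that restrain endogenous PKA. Showing that the factor is a direct substrate would take a separate phosphorylation assay.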